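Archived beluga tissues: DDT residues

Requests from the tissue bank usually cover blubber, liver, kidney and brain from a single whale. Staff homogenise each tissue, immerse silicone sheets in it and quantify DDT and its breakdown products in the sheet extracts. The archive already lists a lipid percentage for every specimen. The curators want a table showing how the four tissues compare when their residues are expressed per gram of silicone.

1. Track sheets individually, because each absorbs residue-bearing lipid to an extent that archived percentages cannot predict. Anticipate about 0.6% added weight in kidney but only 0.3% in fattier brain.
2. Obtain solvent-cleaned, dry masses (m) by microbalance, as such changes are tiny.
3. Equilibrate 125–350 µm sheets at 4 °C, removing under 5% of the residues. Oily blubber takes two to three days unmixed. Lean tissues deliver residues slowly, so shift their sheets eight to ten times daily for seven to nine days.
4. Reweigh after wiping, a short water rinse and drying. Assign each sheet its own f = gain/m, since an average would conceal twofold or larger organ differences.
5. Convert blank-corrected amounts (A) using C = A / [m(1 + Kf)]. K is the compound's lipid/silicone partition coefficient, with 23 as a rough default. This removes an overstatement ranging from several percent to around 30%.
6. Require matching C across thicknesses as evidence of equilibrium.
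7. Tabulate raw and corrected results with blanks and replicates. Weight only approximates lipid, brain gains are noisy, and the tentative organ pattern may reverse in a given whale.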